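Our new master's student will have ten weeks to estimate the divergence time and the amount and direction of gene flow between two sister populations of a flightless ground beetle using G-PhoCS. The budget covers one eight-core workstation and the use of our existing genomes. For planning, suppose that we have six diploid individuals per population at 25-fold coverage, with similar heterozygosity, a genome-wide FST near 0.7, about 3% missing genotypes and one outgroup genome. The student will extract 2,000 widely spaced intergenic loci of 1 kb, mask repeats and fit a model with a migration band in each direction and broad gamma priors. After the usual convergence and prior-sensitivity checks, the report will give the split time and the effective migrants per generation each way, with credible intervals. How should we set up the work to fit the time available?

Computing time is the obvious worry, but 2,000 loci from thirteen genomes is a moderate job for G-PhoCS. We would expect chains to take days, perhaps a week or two, and eight cores let us run several together. At 25-fold coverage with 3% missing genotypes, calling errors should matter little, and the program handles unphased diploids.

The 1 kb locus is a convention from human genomes, where recombination within such a stretch can reasonably be ignored. Beetles could have much larger populations and more recombination in each locus's history. However, flightlessness and an FST near 0.7 suggest strong local drift, with most lineages coalescing within their own population. Some bias could remain, particularly in ancestral size, but we doubt it justifies losing information by shortening the loci. Similar heterozygosity also makes it less likely that a severe bottleneck on one side will masquerade as asymmetric migration.

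Could the data fail to separate a recent split from continuing exchange? That would trouble us more with weak differentiation. Here, migrant haplotypes should stand out, although an interval may reach almost to zero, which is still an answer. Migrants per generation come from a product in which the mutation rate cancels. Only the split time in years depends on an assumed rate and generation time, as it always does.

We will go ahead as designed. Weeks one and two go to extracting and masking loci, and week three to a short run that tunes the sampler and sets chain lengths. Replicate chains and the planned alternative priors run side by side in weeks four to seven, leaving week eight for extensions and the last two for writing.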